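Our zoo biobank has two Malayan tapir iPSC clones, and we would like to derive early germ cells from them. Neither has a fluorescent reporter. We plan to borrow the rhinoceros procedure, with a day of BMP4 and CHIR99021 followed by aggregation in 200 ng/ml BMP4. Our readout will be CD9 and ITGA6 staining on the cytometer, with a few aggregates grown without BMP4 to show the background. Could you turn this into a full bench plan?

The most important change is to make the BMP4-free aggregates a full experimental arm. Those cells will already have seen BMP4 and a WNT agonist, after which extra BMP4 suppresses germ cell formation in some lines. Calling them background could gate out your best cells.

1. Preinduce each clone on fibronectin for 24 hours with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Do not start by extending this or adding activin A, as either can lower induction.
2. Prepare Advanced RPMI 1640 with 10% knockout serum replacement, nonessential amino acids and GlutaMAX. Add 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM IWR1, 10 µM forskolin and 10 µM bpV(HOpic).
3. Aggregate 6,000 cells per well in this medium with 0, 10, 50 or 200 ng/ml BMP4. Replicate all four equally. The response may fall from zero onward.
4. On day 4, dissociate a known number of aggregates, count live cells and stain for CD9 and ITGA6. Check that the antibodies recognize tapir proteins, and draw gates using undifferentiated cells and staining controls.
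5. Record the double-positive fraction and multiply it by live cells per aggregate to obtain yield.
6. Sort those cells and verify them by staining, because half to three quarters may be something else. Confirm expression of SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2.
7. Pick each clone's dose by percentage and yield, allowing for purity, then repeat independently.
8. If induction stays weak, drop additives individually at that dose before raising concentrations. IWR1 and forskolin may be needed, while bpV may matter little.

The case for omitting BMP4 rests on very limited rhinoceros work, so your titration is the test for tapir. Even if zero wins, the cells may still need BMP signaling, and markers alone do not show that they can make gametes.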